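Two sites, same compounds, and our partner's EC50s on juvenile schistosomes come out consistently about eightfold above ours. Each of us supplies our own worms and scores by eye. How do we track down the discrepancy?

Swap videos first, then compound stocks. My best bet is a difference in scoring or assay medium, and a consistent eightfold shift should be traceable in one or two experiments.

1. Score the same videos blind at both sites, covering controls and a full dose range. If one of you counts sluggish or granular worms as affected while the other requires death, that could explain it all. Fit both sets of scores with the same script, and agree on a scale with reference clips.

2. Compare protocols as actually performed, especially serum percentage and source, added red cells, worms per well, volume, exposure time and any washout. More protein at their site would lower free drug, particularly for lipophilic compounds. Test this by running both media side by side.

3. Exchange DMSO stocks and dilution worksheets. A nearly identical shift for every compound points strongly to a dilution or calculation error, and eightfold is exactly three steps of a twofold series. LC-MS on the final well concentrations will settle it.

4. Compare the worms, including species, strain, age, and whether they were cultured from cercariae or recovered from mice. Drug sensitivity changes markedly during juvenile development, and stressed worms can look more sensitive, so compare untreated controls at the final read too.

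If the videos and paperwork don't reveal it, have each site test three compounds spanning your lipophilicity range, plus a reference such as auranofin or mefloquine. Cross both sites' stocks with both media, using local worms, on two independent batches. Ship the actual serum lot, and film everything. If the gap follows the stock or medium, you have your cause. If it stays with the site, exchange infected snails or send one person to run the assay in the other lab.

Until then, don't pool the EC50s. Report potency relative to the shared reference, and if the rank order agrees, you can keep choosing compounds with reasonable confidence.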